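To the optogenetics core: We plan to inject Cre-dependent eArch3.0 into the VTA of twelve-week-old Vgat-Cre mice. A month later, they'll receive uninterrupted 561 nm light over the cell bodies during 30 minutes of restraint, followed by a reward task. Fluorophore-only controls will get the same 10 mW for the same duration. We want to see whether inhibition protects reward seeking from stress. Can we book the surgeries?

Reply: Most people would ask about heating, but your identically illuminated controls account for that in the comparison.

My concern is that one manipulation has to work equally well from start to finish. Biological responses frequently subside under constant pressure, probably through adaptation. Cell biologists meet this when a permanent gene loss causes mild stress, yet the markers familiar from acute stress look normal, possibly owing to feedback.

Here the pressure is a running ion pump. If the neurons escape it, your mice will spend most of the restraint barely inhibited, and you could miss a real protective effect.

Please change the order to eNpHR3.0. At your power it can inhibit these cells for the full half hour, whereas eArch3.0, for all its current in other preparations, can falter in the first minute. The difference is unexplained and not every lab finds it, so include pilot animals with optrodes. Inject about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 per side and wait at least four weeks. Find responsive units with one-second pulses, then illuminate for 30 minutes and compare early and late bins with unlit restraint. Look for equally deep suppression at both ends, and keep recording after the light goes off, since rebound could reach into your reward task.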